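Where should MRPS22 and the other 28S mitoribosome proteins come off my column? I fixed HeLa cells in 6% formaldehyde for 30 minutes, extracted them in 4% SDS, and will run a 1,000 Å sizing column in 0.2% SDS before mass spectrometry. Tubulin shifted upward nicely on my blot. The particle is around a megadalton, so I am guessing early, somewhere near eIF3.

Look in the late fractions, at each protein's own mass, typically tens of kilodaltons. Fixation that holds eIF3 together can fail for this matrix particle and for matrix-facing Complex I, probably because too few links form to stop SDS from separating the subunits. Your tubulin shift validates the cytosol alone.

Before using assembled size for any compartment, verify a resident complex. Support for this pattern is limited, so blot MRPS22 across both fixed and native separations. If it runs large only natively, use the native separation to study the particle.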